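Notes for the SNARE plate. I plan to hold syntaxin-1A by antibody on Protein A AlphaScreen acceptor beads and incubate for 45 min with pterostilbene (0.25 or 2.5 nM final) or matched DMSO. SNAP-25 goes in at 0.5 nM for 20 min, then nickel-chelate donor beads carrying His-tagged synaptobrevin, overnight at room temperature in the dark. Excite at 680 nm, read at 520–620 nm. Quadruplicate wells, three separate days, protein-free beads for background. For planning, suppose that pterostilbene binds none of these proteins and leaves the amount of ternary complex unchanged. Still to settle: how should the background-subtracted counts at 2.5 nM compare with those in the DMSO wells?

If the amount of ternary complex is unchanged, I can only get different counts if pterostilbene interferes with the readout. It is a phenolic antioxidant, and the signal depends on singlet oxygen crossing from donor to acceptor, so I should check whether quenching could mimic inhibition.

Singlet oxygen survives about 4 microseconds in water, which means a decay rate of roughly 250,000 per second. Even if I grant pterostilbene a diffusion-limited rate constant of about 10^10 per molar per second, 2.5 nM adds only 25 per second, or about 0.01%. A 10% loss would need a few micromolar at that limit, and the real rate constant is probably far lower. The overnight incubation doesn't help it either, because singlet oxygen is only generated during the read.

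Could this lipophilic compound concentrate in the beads and quench there? At a typical few tens of micrograms of beads per millilitre, even complete uptake would give only around 0.1 mM inside them. With a realistic phenolic rate constant of roughly 10^6 to 10^7 per molar per second, that adds 100 to 1,000 per second against a natural decay in polymer of tens of thousands. I get a few percent at worst, and complete uptake is unlikely.

I can also set aside optical interference. Pterostilbene absorbs in the ultraviolet, well away from both 680 nm and 520–620 nm, and its absorbance at this concentration would be negligible anyway.

So I expect the background-subtracted counts at 2.5 nM to match the DMSO wells, at about 100% of control within ordinary well-to-well scatter, and the same at 0.25 nM. I don't need to change the plate or correct for quenching.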